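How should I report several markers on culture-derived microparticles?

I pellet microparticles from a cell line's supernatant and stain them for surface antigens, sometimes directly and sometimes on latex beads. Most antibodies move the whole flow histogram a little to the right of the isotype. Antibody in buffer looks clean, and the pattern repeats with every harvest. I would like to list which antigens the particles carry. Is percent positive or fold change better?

A small shift of the whole population with most of your antibodies is just what nonspecific sticking to microparticles can look like. Your isotype may simply stick less, and the buffer tube contains no particles to stick to. Neither statistic identifies an antigen until you have tried the same antibody on particles that lack it.

For each marker, find cells you can confirm are negative, ideally several types. Harvest their particles and yours by one procedure, using serum-free medium. Stain equal quantities with filtered, titrated antibody, matching clone, fluorochrome and concentration. Include a known positive, such as CD41 on platelet microparticles.

When acquiring directly, look at events with and without annexin V binding separately. You can check that they are vesicles by lysis in 0.05% Triton, but nonspecifically stained vesicles dissolve too.

With latex, try every antibody on blocked, empty beads. Glycine plus 5% BSA can work, although experience varies between labs. If background lingers, try reversing the order. Incubate roughly 15 µg of particle protein with antibody in 100 µl for 15 minutes, and wash for an hour at 20,000 × g. Take the pellet up in 1 ml, couple to 1 µl of 4 µm aldehyde sulfate beads overnight at 4°C, then wash at 300 × g. Spinning may retain antibody aggregates, so carry an antibody-only tube through everything. Keep the negative particles whichever order you choose, as pre-staining can also give false positives.

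The number to report is test fluorescence minus negative particle fluorescence. List an antigen only when that gap is consistently larger than the variation among negative preparations. Otherwise say "no specific staining detected", which leaves room for vesicles too small or dim to see. Take borderline or important markers to immunogold electron microscopy.

Few antibodies have been checked this way, so determine the background for each of yours. The approach also needs particles of known origin and won't carry straight over to plasma or urine.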